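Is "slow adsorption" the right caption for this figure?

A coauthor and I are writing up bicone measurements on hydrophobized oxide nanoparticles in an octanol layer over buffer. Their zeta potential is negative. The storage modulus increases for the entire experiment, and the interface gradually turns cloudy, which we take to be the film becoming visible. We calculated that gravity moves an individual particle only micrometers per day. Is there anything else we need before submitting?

Best answer: Yes, you need to show that the particles are attached, because material lying on top of the interface also raises a bicone's reading.

Your calculation assumes that they stay separate. As water dissolves into octanol, it appears to weaken their mutual repulsion, producing aggregates that descend much faster. Meanwhile, oil/water interfaces are usually negative and can repel negative particles despite a hydrophobic coating. Your cloud could be a deposit with almost nothing adsorbed beneath it. A repeat in presaturated oil would not decide the matter, since the particles would meet destabilizing water even earlier.

I would do five things, above all the first.

1. Measure settling as a function of water content. Set aside dispersions in dry, partly wet and saturated oil, with a fourth in dry oil over buffer. Log haze and supernatant concentration for as long as your experiment lasted. Reproduce the cell's oil depth and wall material, because a handy plastic tube may give false reassurance.

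2. Calculate the equivalent monolayers deposited, N ≈ ΔcH/(0.6ρd). Enter the lost concentration Δc and particle density ρ in kg/m³, and oil depth H and diameter d in meters.

3. If water accelerates the loss, work from dried oil and end your interpretation before appreciable material collects. Remove any claims about film properties based on amplitude sweeps of the deposit.

4. Compare pendant drop tensions with and without particles across several pH values, preferably adding positive particles as a control. A reduction favors adsorption after you exclude impurities. No reduction still allows sparse coverage.

5. If the tension matches the blank, your cloudiness and unending rise warrant the caption "probable sedimentation, with no evidence of spontaneous adsorption."

Keep the word "probable," since this explanation rests on indirect evidence from silica in octanol. Also avoid concluding that the particles cannot stabilize emulsions, where strong mixing can force them onto droplets.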